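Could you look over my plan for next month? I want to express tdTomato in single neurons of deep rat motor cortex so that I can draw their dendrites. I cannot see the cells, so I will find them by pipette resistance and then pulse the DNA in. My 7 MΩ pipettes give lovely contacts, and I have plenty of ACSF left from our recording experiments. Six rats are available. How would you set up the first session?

Reaching for that ACSF is natural, but it can give convincing contacts and no expression. Put your plasmid in potassium gluconate internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Halt once resistance climbs 8–10%. If the cell is quiet, inject single 2–5 ms pulses of 10–200 nA, and electroporate only if it spikes. This advice rests on limited mouse work, so examine two rats before committing the others.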